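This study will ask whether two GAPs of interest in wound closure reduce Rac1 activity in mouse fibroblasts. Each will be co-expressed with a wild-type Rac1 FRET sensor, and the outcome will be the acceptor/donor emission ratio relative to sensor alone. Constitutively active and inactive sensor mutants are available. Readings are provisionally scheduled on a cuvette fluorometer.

We will first confirm that a decrease is detectable. In HEK293T cells, a TC10 sensor reads nearly fully active in fixed monolayers but bottoms out in starved, trypsinized, chilled suspensions, which would mask GAPs. Whether this extends to fibroblast Rac1 is not established.

We will therefore measure the wild-type sensor in such suspensions and in unstarved cells fixed while attached, with identically handled mutants defining each preparation's upper and lower limits. Cuvettes will be retained if the suspended signal lies well above its lower limit. If only attached cells leave that room, we will measure both GAPs there.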